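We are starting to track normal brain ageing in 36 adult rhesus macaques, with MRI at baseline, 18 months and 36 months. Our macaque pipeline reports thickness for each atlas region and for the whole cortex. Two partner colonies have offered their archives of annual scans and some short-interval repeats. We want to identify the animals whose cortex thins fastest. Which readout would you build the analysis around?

Most people would pick whole-cortex thickness because it repeats so closely. However, averaging also erases some real differences in thinning. In healthy adult humans the two effects roughly balance, leaving the mean near or a little above a typical region. That benchmark may not hold for macaques or your pipeline, so measure both components.

First, run the archives through the same longitudinal processing as your own images. Select comparable animals with four or more scans covering over four years. Adjust for nonlinear ageing, sex and scanner, and take the variance of their annual percentage slopes as S.

Next, use repeats acquired days to weeks apart, and take half the variance of their percentage differences as E. Two scans under one anaesthetic can share errors.

For your schedule, each readout's reliability is S/(S + E/4.5), assuming steady change and independent errors. Calculate it separately from each colony's data, and distrust a winner that appears in only one. If everything scores poorly, extend the project. Scanning at zero, three and six years would quarter the error term.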